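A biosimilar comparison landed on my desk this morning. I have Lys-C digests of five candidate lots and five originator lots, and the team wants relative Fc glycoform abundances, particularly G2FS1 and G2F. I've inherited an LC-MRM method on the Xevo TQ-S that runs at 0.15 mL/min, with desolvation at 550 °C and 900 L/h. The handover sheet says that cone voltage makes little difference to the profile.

First I'll vary desolvation temperature, desolvation gas and capillary voltage together while measuring how much G2FS1 turns into G2F. My readout is F = D/(D + P), with P the G2FS1 area and D the G2F area at that same retention time. Native G2F has to be resolved, or I need pure G2FS1 glycopeptide.

Just turning down the cone is unlikely to help. Sialic acid can come off during spraying and drying, so the handover comment is compatible with steady losses that understate sialylation in every lot.

I'll center a factorial design on 400 °C, 400 L/h and 3 kV, replicate the center, and fit both F and parent area. I want the lowest F that leaves minor glycoforms quantifiable. Heat and gas should matter most. The evidence behind that expectation is narrow, so I'll also test cone and offset, setting them for signal if F ignores them.

Afterward I'll derive k = reference fraction/MRM fraction from released-glycan HILIC fluorescence, report kA/Σ(kA) from areas A, and check separate lots for low sialylated values.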